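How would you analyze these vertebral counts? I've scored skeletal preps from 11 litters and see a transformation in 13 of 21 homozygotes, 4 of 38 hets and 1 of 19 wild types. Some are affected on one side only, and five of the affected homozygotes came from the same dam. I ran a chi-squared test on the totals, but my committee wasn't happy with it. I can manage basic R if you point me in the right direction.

I would use logistic regression with litter as a random effect. Your chi-squared test treats littermates as independent, which is probably the committee's objection.

1. Make one row per animal, recording dam, litter, genotype and affected (0 or 1). Count either side as affected, and describe unilateral and bilateral cases separately.
2. Load lme4, make wild type the reference level, and run `fit <- glmer(affected ~ genotype + (1|litter), family = binomial, data = d)`. Group by dam instead if any had multiple litters.
3. Test genotype with `drop1(fit, test = "Chisq")`. For odds ratios and intervals, load emmeans and run `confint(pairs(emmeans(fit, "genotype", type = "response"), reverse = TRUE))`. Expect wide intervals with only one affected wild type.
4. Repeat without any pups from the dam with five affected homozygotes, to show whether she drives the result.

A singular fit message means that litter variance was estimated at about zero, which is common with few litters. If the model won't converge, compare homozygotes with all their littermates using `mantelhaen.test(table(d$genotype == "hom", d$affected, d$litter), exact = TRUE)`.

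Report penetrance (62%, 11% and 5%) with the counts for each litter. The homozygote effect is large and likely to hold, but these numbers cannot establish whether hets differ from wild types.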